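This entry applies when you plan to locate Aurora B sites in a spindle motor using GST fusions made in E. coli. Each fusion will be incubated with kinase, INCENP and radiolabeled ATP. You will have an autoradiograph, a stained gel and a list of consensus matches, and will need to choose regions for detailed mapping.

1. Shorten each negative fusion that has predicted sites, retaining those sites, however bright other regions are. A negative fragment can contain a piece that labels efficiently. The evidence is one kinesin fragment pair, so check your motor.
2. Assay long and short together at matched loading for a fair comparison.
3. Include a known substrate to confirm activity. Count only bands absent from kinase-dead, GST-only and no-substrate lanes, because Aurora B labels itself.
4. If neither piece labels despite active kinase, demote the region without excluding it. If either labels, keep it as a candidate pending evidence in native protein.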